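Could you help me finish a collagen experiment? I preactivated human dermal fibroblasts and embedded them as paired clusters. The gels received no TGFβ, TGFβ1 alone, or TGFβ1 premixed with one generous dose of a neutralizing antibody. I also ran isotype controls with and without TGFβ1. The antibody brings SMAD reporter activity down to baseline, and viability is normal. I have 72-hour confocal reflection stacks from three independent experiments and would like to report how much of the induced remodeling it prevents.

Silent SMAD and healthy cells do not, by themselves, show that a treatment has stopped remodeling. This matters with small-molecule TGFβ receptor kinase inhibitors. LY2109761 can pass both checks at around 20 µM while driving remodeling through MEK–ERK, probably by an off-target action, so such compounds need titration and inhibitor-only wells.

Your blocker is an antibody that binds the ligand outside the cell. No kinase inhibitor is present, so that concern does not apply, and your single-dose comparison is appropriate. Analyze the stacks you have.

1. Confirm that laser power, detector gain and cluster spacing were comparable across conditions. Exclude damaged gels with the treatment labels hidden.

2. Place a cell-free region of fixed size between each pair of clusters, and average its reflection intensity through the same depth in every stack.

3. Average replicate gels within each experiment. Check that TGFβ1 raises the signal clearly above baseline and that the isotype antibody leaves this response intact.

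4. Calculate the fraction prevented as (T − D)/(T − C). Here T is TGFβ1 plus isotype, D is TGFβ1 plus neutralizing antibody, and C is isotype alone. A value near one means that essentially all the induced remodeling was prevented.

5. Plot the three experiment-level values with their mean and spread. Regions and gels from the same experiment are not independent replicates.

6. Report the antibody concentration, reporter activity and viability alongside the estimate.

You can read the result in the ordinary way, as the share of the response to added TGFβ1 that this antibody dose prevents over 72 hours.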